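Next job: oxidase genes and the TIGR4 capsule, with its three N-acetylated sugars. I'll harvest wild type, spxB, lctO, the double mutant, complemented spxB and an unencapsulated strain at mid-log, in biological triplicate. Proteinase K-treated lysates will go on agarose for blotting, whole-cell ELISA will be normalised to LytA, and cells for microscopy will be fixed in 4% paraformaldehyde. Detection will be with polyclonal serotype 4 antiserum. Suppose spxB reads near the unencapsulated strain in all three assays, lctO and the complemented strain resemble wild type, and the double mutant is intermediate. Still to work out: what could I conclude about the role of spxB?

All three assays use one antiserum, so I should ask whether the spxB mutant could carry a capsule that I simply can't see. It would have to make plenty of polymer while losing nearly every epitope a polyclonal serum recognises. The pyruvate substituent of type 4 is antigenically important, but removing pyruvate oxidase shouldn't starve the cell of pyruvate or its precursor. The N-acetyl groups are installed on the sugar precursors before assembly, so a shortage should stall synthesis rather than yield a full, unacetylated capsule. An invisible capsule therefore seems unlikely, though dextran exclusion would check it without antibodies.

Could I have picked up an unrelated capsule mutation while making the strain? That can happen in pneumococci, but restoration by complementation argues strongly against it, and against polarity. A LytA normalisation artefact also wouldn't explain the blot and microscopy.

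Metabolically, the pattern makes sense. SpxB produces acetyl phosphate, which can supply acetyl-CoA, and this capsule needs acetyl groups for three sugars in each repeat. LctO converts lactate back to pyruvate, so deleting it could redirect flux and partly compensate. Both enzymes make peroxide, so the partial recovery in the double mutant argues against simple peroxide loss as the cause.

I could conclude that spxB is needed for normal cell-associated capsule production in TIGR4 under these conditions, that lctO is dispensable, and that losing lctO partly suppresses the spxB defect. The requirement is therefore not absolute. Acetyl-CoA limitation would be my leading explanation, but I'd need to measure it across the strains before claiming the mechanism.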